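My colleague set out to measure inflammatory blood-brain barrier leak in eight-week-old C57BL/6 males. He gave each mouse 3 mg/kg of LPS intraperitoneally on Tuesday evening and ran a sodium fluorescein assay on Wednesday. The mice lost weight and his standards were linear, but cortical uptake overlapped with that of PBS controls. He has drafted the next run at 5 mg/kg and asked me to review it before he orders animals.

Raising the dose is the natural response to a weak signal, but at 5 mg/kg he risks gaining some leak at the cost of dead mice. There may be no single dose that is both effective and survivable. I recommend dropping to 2 mg/kg and giving it on two consecutive evenings. The resulting leak accompanies persistent brain inflammation, although why repetition helps has not been tested.

1. House the mice on a 12-hour light/dark cycle, since constant darkness suppresses the evening effect.
2. Make up O55:B5 LPS at 0.5 mg/mL in PBS. Stay with one lot and thaw aliquots no more than twice.
3. On day 1, weigh the mice and inject 2 mg/kg (4 µL/g) intraperitoneally under red light, one hour after lights-off. Give controls PBS.
4. On day 2, give the identical volume at the identical hour. Follow weight and humane endpoints throughout.
5. On day 3, 24 hours after that injection, give 100 µL of 100 mg/mL sodium fluorescein subcutaneously.
6. After 45 minutes, anesthetize, collect serum, perfuse with cold heparinized PBS and dissect.
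7. Weigh and homogenize each region. Separately mix tissue supernatant and 1:200 diluted serum 1:1 with 2% trichloroacetic acid. Refrigerate overnight, centrifuge, dilute 1:1 in borate buffer and read against standards.
8. Correct for dilutions, then divide fluorescein per gram of tissue by fluorescein per microliter of serum to obtain uptake in µL/g.

The evidence is thin and other labs have had varying success, so his first order should cover only a small cohort to check survival and separation from time-matched controls. If leak stays weak, he should examine lighting, timing and LPS handling before touching the dose. Raised cortical Nos2 and Tnfa would support ongoing inflammation. Evans blue and 3–70 kDa dextrans cannot validate this small-molecule leak, and he should not assume that the model represents sepsis.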